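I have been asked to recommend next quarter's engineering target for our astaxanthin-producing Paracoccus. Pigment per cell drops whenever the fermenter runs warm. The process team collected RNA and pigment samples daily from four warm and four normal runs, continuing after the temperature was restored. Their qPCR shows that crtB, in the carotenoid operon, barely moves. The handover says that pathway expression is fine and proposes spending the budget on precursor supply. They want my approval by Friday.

The proposal depends on the whole operon holding steady, and all I have is crtB. Its neighbors could be falling or rising, since co-transcribed genes can differ through internal promoters, early termination or unequal RNA decay. We could spend a quarter feeding precursor into a pathway that is short of a later enzyme.

Before approving anything, I will list the cluster's genes by role and run an amplicon inside each on the stored cDNA, for every day. After checking that efficiencies are near 100%, I will subtract mean reference Cq from target Cq to get ΔCq. Normal ΔCq minus warm ΔCq gives the log2 fold change. Each gene gets its own curve, with confidence intervals, beside pigment per cell, which may lag by about a day.

To test disagreement, I will fit ΔCq against gene, temperature, day and their interactions, with run and RNA sample as random effects, and examine the terms containing both gene and temperature.

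A gene that falls ahead of the pigment becomes a candidate target once a second amplicon confirms it. I can write that expression is fine only if every gene's interval excludes a meaningful change.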